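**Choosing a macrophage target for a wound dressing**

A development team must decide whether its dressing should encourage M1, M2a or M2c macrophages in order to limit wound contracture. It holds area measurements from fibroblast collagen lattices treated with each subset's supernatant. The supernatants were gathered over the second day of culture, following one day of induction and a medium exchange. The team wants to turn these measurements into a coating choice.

**Likely problem:** These data could wrongly suggest that phenotype is irrelevant. The exchange discards the inflammatory cytokines that M1 cells release at the outset, leaving supernatants that act much alike.

**Diagnosis:** Run at least three new batches, and test both days' media for TNF-α, IL-1β, IL-18, IL-12, IL-8, MCP-1, TGF-β and the inducing cytokines. If the subset signatures survive the exchange, the existing data may be adequate.

**Remedy:** If they vanish, postpone the choice and proceed as follows.

1. Reconstitute each subset's average first-day secretions from purified cytokines. Exclude the inducers, since LPS/IFN-γ changes compaction by itself.
2. At equal, low serum, run the reconstituted medium with and without inducers, beside genuine first-day medium, inducers only and untreated controls.
3. Require the version with inducers to approximate the genuine medium, revising its ingredients or doses if it fails.
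4. Base the coating choice on the inducer-free versions, followed to 72 hours because differences may emerge late.

**Caution:** This rests on sparse cell-line evidence. Confirm the choice with macrophages grown on the dressing.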